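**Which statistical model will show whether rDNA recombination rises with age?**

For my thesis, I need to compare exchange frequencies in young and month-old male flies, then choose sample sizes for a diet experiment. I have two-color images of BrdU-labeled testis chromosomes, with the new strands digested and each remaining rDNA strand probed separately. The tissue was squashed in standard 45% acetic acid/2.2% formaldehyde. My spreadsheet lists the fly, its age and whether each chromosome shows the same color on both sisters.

**Best answer:** The natural first move is a binomial mixed model with age as a predictor and fly as a random effect. However, that assumes your calls represent exchanges, and your fixative puts this in doubt. In CO-FISH, just 4–5 minutes in 45% acetic acid can generate signal unrelated to BrdU, most likely because exonuclease III enters at acid-induced breaks in either strand. Misplaced color could create apparent exchanges or obscure true ones, distorting both the age effect and your sample size calculation.

Repeat the preparation with **13% acetic acid/4% formaldehyde for 4–5 minutes**. Adding 130 µL glacial acetic acid and 250 µL 16% formaldehyde to 620 µL water makes 1 mL. At both ages, carry males given no BrdU through the whole protocol. Require essentially no signal from them, and try less acid if they fail, since 13% is simply a concentration that has worked in practice.

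Then fit the model to the new calls. The artifact's size has not been measured, so there is no established correction for your existing spreadsheet.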